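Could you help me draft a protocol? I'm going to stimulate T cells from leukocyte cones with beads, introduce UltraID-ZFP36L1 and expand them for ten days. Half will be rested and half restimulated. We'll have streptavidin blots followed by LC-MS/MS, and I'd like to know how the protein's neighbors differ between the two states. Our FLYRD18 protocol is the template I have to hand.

UltraID gives no clear labeling in expanded human T cells under the conditions that work in FLYRD18, namely 50 µM biotin for 10 minutes. Your main change is to use 500 µM for 16 hours, which works with your bait in both rested and reactivated cells. Their carboxylases may leave little biotin for the ligase, but that is only a hypothesis, as are low ligase levels and slow uptake. I'd give you the same plan for all three.

First, make sure the fusion is expressed. If it isn't, sort out the vector or transduction, because no amount of biotin will help. Make UltraID-GFP cells too, as they give more specific bands than the free enzyme.

Next, grow everything in biotin-containing medium. Around 50 nM will do, though it has no demonstrated advantage over biotin-free medium. It may cause background, so reserve transduced cells that get no extra biotin.

Then add biotin to 500 µM and incubate for 16 hours at 37°C. A DMSO stock is fine. Give the rested and restimulated arms their own controls with equal solvent.

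That incubation pools everything happening overnight. To follow the response as it unfolds, use separate flasks for windows of 2 to 3 hours, initially at 500 µM. You should get usable spectra, although bait and control will look only slightly different overall. The ideal dose and shortest window aren't settled.

Should you want to cut dose or time, cross 50 and 500 µM with 10 minutes, 2 hours and 16 hours, harvesting in the same activation state. Put standard-pulsed FLYRD18 cells carrying your construct on the same streptavidin blot. Take the lowest, shortest treatment that clearly beats both solvent-only transduced and untransduced cells without affecting viability. That tells you what works, though not why. If nothing labels, revisit expression, the construct and detection.

For your two-state comparison, go ahead with 500 µM for 16 hours in both arms.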